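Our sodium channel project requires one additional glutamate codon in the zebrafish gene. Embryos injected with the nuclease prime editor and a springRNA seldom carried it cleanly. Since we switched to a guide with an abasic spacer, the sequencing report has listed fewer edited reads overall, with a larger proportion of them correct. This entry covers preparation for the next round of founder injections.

The drop in edited reads is the clue. In embryos, the spacer removes scaffold-containing products without detectably creating more correct ones.

1. Recalculate correct reads over all reads, because fish numbers depend on that fraction.
2. Replace the abasic spacer with about 13 nt reverse-complementary to the PAM strand immediately downstream of the cut. This homology arm typically raises exact insertion severalfold, probably by aligning the second junction.
3. Sequence about ten individual embryos per guide before scaling up, since few loci have been examined.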